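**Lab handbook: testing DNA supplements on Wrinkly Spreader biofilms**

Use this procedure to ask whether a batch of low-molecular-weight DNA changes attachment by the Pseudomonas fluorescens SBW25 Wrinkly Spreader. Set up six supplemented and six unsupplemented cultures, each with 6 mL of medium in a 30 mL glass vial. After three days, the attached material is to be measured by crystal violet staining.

1. Empty the vials and wash three times with water to remove loose cells.
2. Stain with 0.05% w/v crystal violet for 2 minutes, then wash three times to clear unbound dye.
3. Elute in 5 mL ethanol for 1 hour with gentle shaking, and read at 570 nm.
4. **Drain and keep the vials.** Growth with this DNA increases the dye that ethanol leaves in these biofilms, while the ethanol reading stays near the control value. Replicates cannot reveal the loss.
5. Look for remaining color as a warning, but continue even without it, since clear-looking glass does not prove full recovery.
6. **Elute all twelve vials in 5 mL of 10% v/v acetic acid for 1 hour, and read at 570 nm.** This can reveal a roughly twofold difference in residue.
7. Compare groups separately for each fraction, because solvent changes absorbance.
8. Count attached cells independently before equating more dye with more cells, as DNA also binds the stain.
9. Record a batch as having no effect only when both fractions match the controls.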